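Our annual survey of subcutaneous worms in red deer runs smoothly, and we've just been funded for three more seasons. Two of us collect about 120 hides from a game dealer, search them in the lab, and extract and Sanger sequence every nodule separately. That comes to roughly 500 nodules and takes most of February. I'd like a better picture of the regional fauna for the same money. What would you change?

I'd stop sequencing every nodule and spend the savings on searching carcasses too. Onchocerca jakutensis nodules come away with the hide, while O. flexuosa tends to stay in the back fascia, so you could be missing it entirely. Visit at skinning, before trimming, and search from shoulder blades to sacrum, plus the thighs. Match carcasses to hides and record them separately, as the split may vary with skinning.

Keep counting and mapping everything on the hides so the years stay comparable, but sequence about 150 nodules, spread across animals, body regions and both surfaces, plus any oddities. Store the rest in 95% ethanol. Subsampling your old results will show what you'd lose on hides.

Then ask the dealer for lower legs, ears and brisket tissue, since O. skrjabini lies free around the carpal and tarsal joints and O. garmsi over the sternum. Soak fresh skin snips in saline overnight for microfilariae, and identify mixtures by cox1 amplicon sequencing.

Put any remaining money towards other localities and roe or fallow deer, recording where each was shot.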